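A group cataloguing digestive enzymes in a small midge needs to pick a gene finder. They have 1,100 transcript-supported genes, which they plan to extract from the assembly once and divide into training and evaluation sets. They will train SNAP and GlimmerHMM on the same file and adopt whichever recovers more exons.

A quick ranking could blame a program for what the extraction did. Each record contains a gene plus flanks. Flanks train the intergenic model, and candidate exons compete against that model, so flank length can change calls even with identical genes. Programs build their models differently, so each needs its own length. SNAP can lose around ten exon points with long flanks while GlimmerHMM barely moves. The mechanism is unproven and midges may differ, so train both with 250, 500 and 1,000 bases per side, choose on tuning genes, and compare the winners on an untouched chromosome.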